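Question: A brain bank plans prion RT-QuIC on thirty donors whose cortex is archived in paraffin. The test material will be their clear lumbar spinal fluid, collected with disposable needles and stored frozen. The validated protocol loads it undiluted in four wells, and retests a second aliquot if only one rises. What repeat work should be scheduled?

Model answer: Concentrated input and repeats from the same specimen raise two questions: whether negatives react at that load, and whether both portions could share contamination from a tool. With dewaxed brain, negatives can react at 10⁻² to 10⁻³, and microtome carry-over can recur on retesting. That is why blocks need clean recuts and a validated dilution.

Those problems, however, involve embedded tissue or a shared cutting edge, and these samples involve neither. The blocks stay in the archive, and the fluid is drawn through single-use needles and tested at its own validated load. Schedule the ordinary repeat: reserve a second aliquot per donor, and allow four further wells for each sample with a lone reaction.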